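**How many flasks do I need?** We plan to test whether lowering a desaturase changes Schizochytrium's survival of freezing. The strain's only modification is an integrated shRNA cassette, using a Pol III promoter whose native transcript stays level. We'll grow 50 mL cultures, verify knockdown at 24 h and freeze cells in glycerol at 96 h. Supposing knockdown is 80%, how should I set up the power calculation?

**Best answer:** Your effect size rests on a treatment verified when fresh and relied on three days later. Responses to continued or repeated treatment often shrink, even while other signs persist. People repeating a social stress test still get a faster pulse, yet may no longer brood afterwards, possibly because the novelty has gone.

Like that pulse, a level promoter transcript can't vouch for the response you need. Assuming 80% at freezing would probably inflate your expected effect and leave you with too few flasks.

In Schizochytrium, shRNA knockdown fades during a culture, possibly because the host lacks an RNA-dependent RNA polymerase to amplify silencing. Adding one recovers roughly 20% at 96 h, which offers a provisional discount: your 80% becomes about 60–67%. That size is uncertain, so calculate flask numbers across 45–75% knockdown. If the numbers differ enough to matter, first measure 96 h mRNA in three independent transformants against the parent, and size the experiment on that.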